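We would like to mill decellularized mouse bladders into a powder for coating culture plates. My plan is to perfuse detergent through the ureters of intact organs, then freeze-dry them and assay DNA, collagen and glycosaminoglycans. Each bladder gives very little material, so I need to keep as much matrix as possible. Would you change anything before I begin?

Yes, I would trim away each apex before perfusion, since powder does not require an intact organ. Keep the cut draining freely, and open it further if liquid accumulates. In rats, filling the bladder against urethral outflow sacrifices half or more of the collagen and glycosaminoglycan, thins the tissue, and roughly doubles or triples leftover DNA. That guidance is not established for mice, and rat pump settings may not transfer. Pilot a flow that causes no swelling, then compare your assays and DAPI staining with untreated mouse bladder.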